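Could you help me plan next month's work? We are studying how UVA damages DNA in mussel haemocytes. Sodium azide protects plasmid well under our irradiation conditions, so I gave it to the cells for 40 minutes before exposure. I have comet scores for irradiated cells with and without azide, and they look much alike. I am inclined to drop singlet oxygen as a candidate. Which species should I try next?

Keep singlet oxygen on your list until you have scored haemocytes given azide and no UVA. Scavengers that protect plasmid can damage cellular DNA themselves, concealing any benefit. Carboxy-PTIO alone can produce roughly 60% comet damage in lymphocytes, with no change after cold plasma. That evidence is narrow, and it seems harmless or protective in some other cells and assays, so you need to check your own reagent in mussels.

First, run unirradiated azide, vehicle, buffer and positive controls, keeping your concentration, embedding, temperature and 40 minutes. If azide raises damage beyond replicate scatter, reduce the dose or time and recheck plasmid protection, or replace it.

Next, run azide and vehicle at zero and several nonsaturating UVA doses in three independent experiments, and plot raw scores. A high, flat line points to the reagent. A low start with a gentler slope means protection. Only if the curves coincide from zero should you consider uptake, depletion or another species. Confirm any assignment with an unrelated quencher. For now, singlet oxygen's role is undetermined.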